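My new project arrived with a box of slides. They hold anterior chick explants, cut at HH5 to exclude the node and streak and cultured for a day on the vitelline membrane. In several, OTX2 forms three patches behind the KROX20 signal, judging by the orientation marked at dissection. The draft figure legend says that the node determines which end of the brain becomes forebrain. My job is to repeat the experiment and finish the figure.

Could those cells simply have travelled there? Excising the midline leaves two strips of neural plate. If they remain apart and loosely confined, they fold independently, meet at the front and protrude back into the gap, often turning the brain inside out. That would explain both the patches and the reversal without any change in cell identity.

My repeat must take away that empty space. After clearing yolk and saline, I'll nudge the strips together with an eyelash knife. Next I'll dot the membrane with a soldering iron at about 250°C, making a snug barrier on every side, because extraembryonic tissue will spread wherever I leave room. I'll check that the seam is still shut, photograph the orientation and incubate for 24 hours.

I expect a healed midline with OTX2 in front. Nobody has given me a measured success rate or burn spacing, so I'll try a few spacings and follow open and closed explants by time-lapse. I'll also stain for CHORDIN, setting apart explants with node tissue, and check that tightly confined intact embryos pattern normally. The legend can wait until then.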